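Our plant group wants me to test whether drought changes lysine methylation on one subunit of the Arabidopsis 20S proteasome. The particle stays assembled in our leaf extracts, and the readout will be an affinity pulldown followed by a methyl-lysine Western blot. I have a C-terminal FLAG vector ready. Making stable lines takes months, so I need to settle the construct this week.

FLAG should go on a different core subunit. Tagging the one I'm measuring could suppress its modification and leave both treatments blank, even in healthy plants with assembled proteasomes. The evidence comes from acetylation of one yeast protein, so this is a precaution, but a false negative would cost months.

I'll choose a partner whose fusion runs clear of my target, purify whole particles through it, and confirm the untagged target's band. Then I'll compare methyl-lysine signal per amount of target between watered and dry plants. Any later target fusion must first match that untagged reference.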